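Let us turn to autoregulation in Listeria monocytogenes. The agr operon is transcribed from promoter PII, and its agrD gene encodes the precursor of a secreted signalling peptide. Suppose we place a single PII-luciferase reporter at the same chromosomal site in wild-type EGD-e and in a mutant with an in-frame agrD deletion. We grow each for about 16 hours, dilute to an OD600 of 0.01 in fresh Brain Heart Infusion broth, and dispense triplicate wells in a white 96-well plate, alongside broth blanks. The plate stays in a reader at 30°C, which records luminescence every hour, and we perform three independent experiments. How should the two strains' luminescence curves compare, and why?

We can start by drawing the loop. AgrB processes AgrD into the secreted peptide, the peptide activates AgrC, and phosphorylated AgrA stimulates PII, producing more of all four. Deleting agrD removes the signal, while keeping the deletion in frame should preserve downstream agrC and agrA.

Could peptide carried over from the overnight culture distort the comparison? We dilute roughly a hundredfold or more, so carried-over peptide and luciferase might lift the earliest wild-type readings, but the mutant has no peptide to bring along.

We should also remember that light depends on cell number, oxygen and metabolic energy. To mimic loss of autoinduction, the mutant would need a substantial growth or metabolic defect, which is unlikely in rich broth at 30°C. These factors mainly shape the late curves, when both cultures slow down.

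So we expect wild-type luminescence to climb strongly as cells grow and peptide accumulates, probably peaking around late exponential phase or entry into stationary phase, then falling as metabolism slows. The mutant should stay much lower, showing only basal PII activity, possibly close to the broth blanks. That gap reflects positive autoregulation that depends on the AgrD peptide.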